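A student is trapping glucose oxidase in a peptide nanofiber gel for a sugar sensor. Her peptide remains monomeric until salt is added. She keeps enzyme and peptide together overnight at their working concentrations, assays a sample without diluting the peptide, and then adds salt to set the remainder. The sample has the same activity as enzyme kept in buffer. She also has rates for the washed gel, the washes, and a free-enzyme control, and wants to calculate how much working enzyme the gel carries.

The sample taken before gelation retains full activity after a night with monomer. Growing fibers around an enzyme causes trouble when unassembled peptide inhibits it, in which case the fibers should be formed and purified first. Here the monomer is harmless, so she can keep her procedure and use the ordinary activity balance.

Let A be the total activity of a control containing the same starting amount of enzyme, matched for salt, time, and temperature. Gelation and washing divide the enzyme between gel and liquid, whose total activities are G and W. Recovery is therefore G/A, and the fraction washed away is W/A.

If free enzyme has specific activity s, in units per milligram, the gel performs like G/s milligrams of free enzyme. Dividing by the scaffold mass m, in milligrams, gives active loading = G/(s × m).

Any remainder, 1 − (G + W)/A, is activity that the assays do not account for. Slow diffusion of glucose or oxygen can contribute, so she should report loading as an activity equivalent.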